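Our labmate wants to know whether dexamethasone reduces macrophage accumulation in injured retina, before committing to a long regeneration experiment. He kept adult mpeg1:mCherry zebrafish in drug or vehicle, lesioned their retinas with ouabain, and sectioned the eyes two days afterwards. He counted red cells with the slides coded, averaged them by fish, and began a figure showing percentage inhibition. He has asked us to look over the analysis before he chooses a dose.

Counting reporter-positive cells is the customary readout, but it misses many apparent macrophages in freshly lesioned retina, despite being nearly complete in undamaged eyes. The error need not cancel between arms. If the drug alters reporter expression or the mix of cells present, the apparent inhibition could be too large or too small.

He should stain his remaining sections for L-plastin and DAPI, then recount every L-plastin-positive cell with an intact nucleus, irrespective of mCherry. Using three or four separated sections, he should obtain each fish's inner retinal count per 100 µm of outer nuclear layer base. Percentage inhibition is then 100 × (1 − drug mean / vehicle mean).

Both arms need Mpx and H&E on adjoining sections, because a change in neutrophils would also move the L-plastin total. He should look for vacuolated cells containing debris, and subtract Mpx-positive cells if they are frequent.

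Whether dexamethasone changes reporter coverage here is uncertain. Comparing the fraction of L-plastin cells lacking mCherry between arms will check this. The dose decision should wait for the recount.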